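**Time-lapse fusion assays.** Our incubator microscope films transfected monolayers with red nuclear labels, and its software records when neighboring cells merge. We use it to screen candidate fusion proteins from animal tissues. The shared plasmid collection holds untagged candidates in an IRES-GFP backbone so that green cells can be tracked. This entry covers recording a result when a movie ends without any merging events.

1. Leave the call open, because a downstream IRES-GFP can hide a weak fusogen despite clear fluorescence and longer filming.
2. Reclone the untagged candidate alone on its transcript. Postpone tagging, which can also weaken fusion.
3. Film both plasmids on one schedule, with empty vector and a known fusogen. The effect is thinly documented, so each candidate needs its own comparison.
4. Put a GFP plasmid in separate wells to check delivery without altering the test.
5. Record the call from the cassette-free plasmid, because reproducible fusion there establishes activity despite the earlier movie.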